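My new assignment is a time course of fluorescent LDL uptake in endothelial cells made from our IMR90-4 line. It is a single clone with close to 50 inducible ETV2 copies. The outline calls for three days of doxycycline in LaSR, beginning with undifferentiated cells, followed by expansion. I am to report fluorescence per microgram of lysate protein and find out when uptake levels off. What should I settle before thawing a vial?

What stands out is LaSR with no sort before lysis. In a clone like ours, that could leave only a third or so of the cells endothelial on day 3. The rest would add their own protein and LDL uptake to my measurement.

Plain DMEM/F12 gives much purer cultures, typically above 90%, while supplementing it with insulin pulls purity down. I can't assume we'll match that, given how results vary among labs. I'll first induce equally dense wells in LaSR, plain DMEM/F12 and DMEM/F12 with insulin. On day 3, I'll score CD31+CD144+ cells both as a percentage and per input cell.

For a full batch, I'd seed 100,000–300,000 cells/cm² on Matrigel and start the next day, near confluence, with three days of DMEM/F12 and just 1 µg/mL doxycycline. I'd let the count fall, then rebuild it on collagen IV in hECSR (human endothelial serum-free medium, 2% B-27, 20 ng/mL FGF2).

I'll replace LaSR if plain medium proves purer and supplies enough cells for every time point.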